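How much can be over before anyone looks? I've been reading about rat stem cells building kidneys in mouse embryos that can't make their own. Only embryos rich in rat cells succeed, and those die well before birth, probably of heart defects. Someone collecting newborns could miss every success.

Then there are vaccinated monkeys whose tissues test negative for a challenge virus months after exposure. Some carry immune memory of a protein found in that virus but absent from the vaccine. They were probably infected and then suppressed or cleared it. The mechanisms differ, but each endpoint can fall after the event of interest has ended.

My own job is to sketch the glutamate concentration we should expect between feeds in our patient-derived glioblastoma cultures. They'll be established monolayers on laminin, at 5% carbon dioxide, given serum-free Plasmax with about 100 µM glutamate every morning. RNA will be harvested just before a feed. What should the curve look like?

I have a whole day with no observations in it, and a fast process could run its course in a small part of that. Glutamate is my short-lived embryo, and the harvest is my collection at birth. A gentle line from one morning to the next would overstate exposure, and I'd describe the RNA as coming from cells well supplied with glutamate. Unlike the vaccine researchers, though, I needn't rely on traces, because medium is easy to sample early.

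The reading can't give me the timescale. That's a fact about these cells, which can strip out 100 µM within about three hours. I'll draw 100 µM at feeding, an interpolated 30 to 60 at one hour, and near zero for the last 21 hours. A 24-hour sample would then tell me only how much we'd fed them.

Since reports from other labs are mixed, I'll test the sketch at 0, 0.5, 1, 2, 3, 6 and 24 hours against cell-free wells, and take any uptake rate from the initial linear fall.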